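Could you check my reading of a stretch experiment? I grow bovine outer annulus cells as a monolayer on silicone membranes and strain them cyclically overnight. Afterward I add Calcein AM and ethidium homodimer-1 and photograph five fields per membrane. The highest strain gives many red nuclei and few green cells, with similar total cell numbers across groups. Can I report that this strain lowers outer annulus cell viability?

Most people would start by calculating 100 × green/(green + red), and that is right here. Annulus readings become misleading when cells remain inside dense tissue, where Calcein AM can miss living cells while ethidium still marks dead ones. Such tissue can need collagenase before staining. Your cells form a monolayer in direct contact with the dyes, so digestion has nothing to offer. Set exposure using unstretched and killed cultures, average the fields within each membrane, and compare strain levels. If the drop holds across independent cultures, report it as reduced viability.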